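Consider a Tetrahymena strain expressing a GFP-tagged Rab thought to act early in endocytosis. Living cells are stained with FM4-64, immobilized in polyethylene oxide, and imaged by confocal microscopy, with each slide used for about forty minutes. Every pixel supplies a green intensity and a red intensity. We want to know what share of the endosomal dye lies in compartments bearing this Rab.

Threshold each channel separately to make masks of its bright structures. Let T be the summed dye intensity in the dye mask, and S the part also inside the GFP mask. The dye's overlap is M = S/T. The GFP score is built likewise from green intensities and the green mask.

This answers our question provided T comes from endosomes. However, mounted Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64. Suppose these add intensity B, of which a fraction q falls inside the GFP mask. With thresholds unchanged and f = B/(T + B), we obtain:

M(observed) = (S + qB)/(T + B) = (1 − f)M + fq.

When q is zero, bodies holding half the dye halve the score. When Rab or autofluorescence makes q exceed M, the score rises. Affected cells grow more frequent under the coverslip, particularly in polyethylene oxide, so averaging more cells from an aging slide cannot remove the bias. We must keep f near zero by admitting only cells with few or no such bodies. Erasing B afterward is less safe, because disturbed trafficking could also change S and T.

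The procedure follows from this.

1. Use minimal visible induction, and lower autofluorescence with two hours in 0.2% yeast extract containing 0.003% iron EDTA.
2. Stain for five minutes with 5 µM FM4-64, pellet, resuspend, and combine 1:1 with 6% polyethylene oxide (900 kDa) immediately before mounting.
3. On a pilot slide, time the appearance of phagosome-sized stained bodies enclosing vesicles, discounting ordinary food vacuoles and posterior endosome clusters. Set the exclusion rule and slide lifetime.
4. Image promptly and replace slides frequently, since endosomal Rabs colocalize within ten minutes.
5. Screen each cell's full depth using only the dye channel, recording exclusions and mount age.
6. Acquire single planes in both channels simultaneously and compute the ratios.

These biases are predictions from a qualitatively described artifact. Test them by plotting overlap and exclusion rate against mount age. If overlap drifts, compare new and old mounts matched for time since staining. Compare exclusions among strains, including untagged cells, and report immediate, strain-specific bodies as a possible phenotype.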